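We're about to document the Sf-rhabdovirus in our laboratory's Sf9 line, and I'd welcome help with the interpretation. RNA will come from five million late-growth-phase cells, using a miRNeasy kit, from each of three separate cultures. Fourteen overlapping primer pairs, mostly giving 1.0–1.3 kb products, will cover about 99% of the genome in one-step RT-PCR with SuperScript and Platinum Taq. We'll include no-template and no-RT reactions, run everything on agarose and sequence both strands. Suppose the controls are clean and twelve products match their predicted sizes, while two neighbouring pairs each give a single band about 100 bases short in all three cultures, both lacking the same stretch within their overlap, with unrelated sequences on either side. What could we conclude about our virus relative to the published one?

Let's imagine we report a deletion and it proves wrong, then work backwards. Our clean controls argue against reagent contamination and amplification from DNA, including viral fragments in the Sf9 genome. What they cannot see is an error during reverse transcription, because neither control makes cDNA from our RNA.

Reverse transcriptase can jump between repeated sequences or skip a stable hairpin, and it could do so in all three cultures, since they share the same template. But we have unrelated sequences on either side of the gap, so the usual repeat-driven jump has nothing to work with. A jump without repeats would have to hit the same junction almost every time, in two differently primed reactions, to leave no full-length band. PCR's preference for shorter products would help little when the difference is only about a tenth of their length. Mispriming also cannot readily explain the same internal gap with two primer pairs. An artefact is therefore unlikely.

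We might also be reading a defective genome or a transcript, since total cellular RNA contains more than complete genomes. But either would have to overwhelm the intact version, and losing just 100 bases gives little replication advantage. The single bands favour the predominant viral sequence, although they cannot exclude a small full-length population.

So we can conclude that our line carries a variant of the published Sf-rhabdovirus whose predominant RNA lacks about 100 bases at that position, with no other size differences detected across the covered genome. We should report the exact junction, any substitutions, and whether the gap affects a reading frame or transcription signal. Our cultures share an ancestor, so they show that the difference is characteristic of our stock, without telling us when it arose or whether it alters infectivity. The uncovered 1% remains undetermined.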